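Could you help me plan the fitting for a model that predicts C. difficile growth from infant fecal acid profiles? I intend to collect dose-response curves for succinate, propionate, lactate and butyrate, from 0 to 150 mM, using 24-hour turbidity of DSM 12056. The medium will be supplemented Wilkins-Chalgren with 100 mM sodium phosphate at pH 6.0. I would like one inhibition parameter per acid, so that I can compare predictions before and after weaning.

Most people would confirm growth in the buffered broth, normalize to it and start fitting. Here that would build the buffer into your parameters. At this pH your strain tolerates 100 mM phosphate, and it tolerates about 100 mM succinate, but together they cost it roughly three quarters of its turbidity. High propionate inhibits by itself and leaves almost no growth once that phosphate is added. Your model could credit a stool profile with protection that depends on your broth.

Settle the medium first.

1. Test each acid at a high dose and at one typical of your infants, since it is unclear whether low doses are affected. Cross these and an acid-free condition with 0, 10, 50 and 100 mM phosphate, in replicate.
2. Adjust everything to pH 6.0 after the additions, and measure again at 24 hours. Drift can make the low-buffer cultures misleading.
3. Include cultures with and without acid in which NaCl replaces the planned phosphate. Match ionic strength, I = ½Σcz², where c is each ion's concentration and z its charge. Matching sodium undercounts doubly charged ions.
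4. Divide each blank-corrected acid reading by the acid-free reading at the same buffer or salt level. Look for ratios that change across the series, and rule out pH differences as the reason.
5. Where they change, try the weakest buffer that keeps pH within about 0.2–0.3 units. Phosphate at 10–50 mM does not worsen propionate inhibition, but you must still verify that it holds your pH and removes the shift for each acid.
6. If a shift survives both in the weaker buffer and in NaCl matched to it, cut total salt. If it survives only in buffer, use a different buffer and retest.

Collect the full curves in the medium that passes, and fit your weaning comparison to those.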